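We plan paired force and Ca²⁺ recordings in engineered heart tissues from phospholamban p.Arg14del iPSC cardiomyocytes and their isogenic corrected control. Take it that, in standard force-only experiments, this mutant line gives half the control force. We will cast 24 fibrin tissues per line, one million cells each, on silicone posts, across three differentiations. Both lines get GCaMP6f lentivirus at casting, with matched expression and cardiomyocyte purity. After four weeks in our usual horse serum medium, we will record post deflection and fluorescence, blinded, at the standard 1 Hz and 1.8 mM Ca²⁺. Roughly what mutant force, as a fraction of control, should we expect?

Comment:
Our starting figure is one half, and it carries over only if these tissues develop the same defect as those in the force-only experiments. Horse serum medium, 1 Hz pacing and 1.8 mM Ca²⁺ could each influence the gap, but they are our standard conditions, so they give us no reason to move it. Matched purity removes unequal myocyte content as an explanation, and 24 tissues per line across three differentiations should keep batch scatter from hiding a twofold difference.

What we have added is GCaMP6f. It is a calmodulin-based Ca²⁺-binding protein, and because the virus goes in at casting, the cells will mature with an extra cytosolic buffer for nearly four weeks. We might hope that matched expression makes this cancel in the ratio. That is reasonable for the general burden of transduction, but buffering cancels only if both genotypes respond to it proportionally, and our mutation lies in a regulator of Ca²⁺ handling.

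So we need to judge the direction. In corrected tissues, extra buffer should leave force unchanged or trim it by blunting the transient. In the mutant, weakness plausibly reflects accumulated injury, with irregular Ca²⁺ cycling stressing the reticulum and neighbouring mitochondria. Damping those excursions throughout culture could relieve the injury and let force recover. Buffering could instead weaken a mutant that simply lacks activating Ca²⁺, or do little at low expression, but p.Arg14del is unlikely to be just a shortage of Ca²⁺ per beat. On balance, we think the sensor risks acting as a treatment.

We should expect mutant force of roughly 0.8 of control, with near parity quite possible. We are moderately confident that the gap will narrow and much less sure of the exact number. Our one addition will be a few untransduced tissues of each line from each differentiation, measured for force alone. If those still give one half while the sensor tissues converge, we will know that our Ca²⁺ traces describe a partly rescued mutant.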